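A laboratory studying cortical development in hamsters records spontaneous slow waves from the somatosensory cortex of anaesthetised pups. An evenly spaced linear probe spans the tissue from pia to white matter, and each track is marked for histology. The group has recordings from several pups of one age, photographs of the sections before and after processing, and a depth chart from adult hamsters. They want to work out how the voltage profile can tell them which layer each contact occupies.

Start with the origin of the voltage. Excitatory current entering neurons forms a sink, which tends to make the surrounding tissue negative. Charge is conserved, so the current leaves elsewhere as a source, which tends to make it positive. The reversal lies where these contributions cancel.

It follows that moving the sinks moves the reversal, even if no layer changes thickness. A deep sink with return currents above gives a deep reversal, and adding strong middle-layer sinks pushes it upward.

Rat hindlimb cortex under urethane behaves this way. At days 14–16, thickness is nearly adult but middle-layer currents are immature, so delta reverses gradually at about 750–900 µm (layers IV–V) and is most negative in VI. Adult delta reverses near 400 µm and peaks in V. Copying the adult depth lands roughly 350–500 µm too shallow, and scaling down increases the error. This evidence is narrow, so hamsters need their own calibration, which follows from the same physics.

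1. Every recording subtracts the reference voltage, so a nearby reference can shift the apparent zero. Use a distant one, such as a neck wire, and measure depth z from the pia.
2. Cancellation reduces amplitude. Filter at 0.5–3 Hz, compute P(z) = mean[V(z)²], and find the trough.
3. Squaring discards sign, so check that simultaneous waves are opposite on either side.
4. With uniform conductivity, current is proportional to −dV/dz, and its change with depth reveals sources and sinks. For ambiguous profiles, compute −[V(z+h) − 2V(z) + V(z−h)]/h², where h is contact spacing. Negative values mark sinks.
5. Animals vary, so take the median trough depth and report its spread.
6. Area scales as length squared, so linear shrinkage is s = √(area after/area before). Divide histological depths by s and read the layers along each track.

Only then can the reversal serve as a layer marker, and only for that age and preparation.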